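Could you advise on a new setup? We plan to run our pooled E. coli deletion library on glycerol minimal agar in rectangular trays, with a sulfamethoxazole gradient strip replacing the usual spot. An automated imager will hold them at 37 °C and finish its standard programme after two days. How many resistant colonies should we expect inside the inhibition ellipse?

Your cutoff was chosen for ordinary growth, and anything slower than such a cutoff registers as zero. Leaves engineered to make bioplastic can likewise seem inactive when sampled at the peak of a fluorescent reporter, probably because the polymer takes much longer to accumulate.

Your slow product is a colony under partial inhibition, so I suspect you will see few or none and underestimate resistance.

With spotted sulfonamides on supplemented M63, mutants can need about a week, though other antibiotics are readable in two days. Your medium and strip may shift that timing. Extend imaging to at least seven days, include parent-only trays, and draw no negative conclusion early. Take your count when the surplus over those controls plateaus.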